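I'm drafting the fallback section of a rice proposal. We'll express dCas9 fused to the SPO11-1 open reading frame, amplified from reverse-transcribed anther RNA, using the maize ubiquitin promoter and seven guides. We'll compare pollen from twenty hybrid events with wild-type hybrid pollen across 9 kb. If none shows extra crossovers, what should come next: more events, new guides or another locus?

All three fallbacks reuse the same untested component, a gene stripped down to one transcript. Such copies sometimes lack function because the discarded sequence helped expression or permitted other isoforms. If so, changing where you send the product just repeats the failure.

Your RNA-derived insert is such a copy. In rice it can fail to restore spo11-1 fertility even though the genomic fusion works under the same promoter, and the mechanism remains uncertain. You could exhaust the grant rejecting good guides and loci.

Make the intron-containing genomic fusion your next step, or better, your first. Not every lab sees the same thing, so write in a direct check: transform callus from seeds of a spo11-1 heterozygote, and score fertility in homozygous null regenerants carrying either fusion or dCas9 alone. Confirm intact protein in anthers. Add mixed parental pollen to each typing run as well, and subtract its rate from test and control, since false calls as frequent as real crossovers can obscure a modest gain. Screen more events once you have both rescue and a measured background.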